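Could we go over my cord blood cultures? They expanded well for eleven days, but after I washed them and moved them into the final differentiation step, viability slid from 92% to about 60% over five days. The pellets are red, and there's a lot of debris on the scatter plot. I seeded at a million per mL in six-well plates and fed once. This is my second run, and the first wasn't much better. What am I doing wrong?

My best bet is underfeeding, since the cells keep dividing early in this step. Seed at 0.5 million per mL in 3 mL per well and replace the medium every two days.

Next, check that the final medium supports survival without SCF. I'd use 3 U/mL EPO, 500 µg/mL holotransferrin and 5% human AB plasma with heparin. Without plasma, serum or another cholesterol source, these cells die within days. Wash gently, at 300 g for five minutes.

Some of that death may also be successful enucleation, because expelled nuclei take up viability dyes and small reticulocytes fall into the debris gate. Check today with a cytospin or CD235a, Hoechst and a viability dye.

Next run, compare your current conditions with extra feeding, alone and with the richer medium. If your base is IMDM, also try human plasma-like medium (HPLM) with the same EPO and transferrin and 2% human serum, which can improve cell yield and enucleation. If all of them decline, taper SCF over two or three days and try another plasma lot.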